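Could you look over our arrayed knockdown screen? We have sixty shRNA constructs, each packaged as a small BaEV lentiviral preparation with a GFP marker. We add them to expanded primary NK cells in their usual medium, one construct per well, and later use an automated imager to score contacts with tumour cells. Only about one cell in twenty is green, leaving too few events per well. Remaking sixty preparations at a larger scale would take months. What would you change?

Keep your preparations and make the medium more viscous, which should achieve more than larger doses would.

1. Determine which methylcellulose concentration gives 3 cP at 37°C. The benefit declines beyond that point.
2. Bring every well to that final concentration, allowing for vector volume. Skip commercial enhancers, as they provide no further lift.
3. Transduce for 24 hours, then wash into normal medium.

Because your cells express BaEV receptors, anticipate around five times as many green cells, with similar health. Experience is limited, so first image your control construct with and without polymer after nine days.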